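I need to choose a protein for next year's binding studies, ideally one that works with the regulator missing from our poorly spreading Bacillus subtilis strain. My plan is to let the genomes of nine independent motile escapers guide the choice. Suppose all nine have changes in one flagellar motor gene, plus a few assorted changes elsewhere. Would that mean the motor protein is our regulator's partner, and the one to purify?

Normally I'd tally differences from the parent and take the top gene, but that tally can't separate compensation from getting better at soft agar. In Listeria monocytogenes EGD-e, rsbX-deletion escapers carry fliM mutations, and so do wild-type edge isolates. The probable suppressors there are spread over several SigB-pathway genes. If Bacillus behaves similarly, I could spend a year on the wrong protein.

So first I'll run several independent wild-type colonies on identical plates, pick their edges the same way and sequence the motor gene. New mutations would show that it mutates without our defect. A few clean isolates would only weakly suggest specificity.

Next come whole genomes for those controls and both parents. I'll sort the escapers' assorted changes, large deletions included, into pathways that might offset losing the regulator. If shared, the motor gene moves down the list but stays, since a real suppressor could help both strains.

I'll rebuild motor and pathway alleles individually and together in unselected mutant cells, and the motor allele in wild type. Binding work will start with whichever candidates restore spreading before new mutants appear.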